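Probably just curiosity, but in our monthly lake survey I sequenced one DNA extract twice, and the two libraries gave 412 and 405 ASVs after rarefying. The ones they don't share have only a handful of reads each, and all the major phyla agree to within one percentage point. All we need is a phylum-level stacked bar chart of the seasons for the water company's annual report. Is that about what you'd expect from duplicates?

Yes, that's what good duplicates look like. The counts of 412 and 405 differ by under 2%, and ASVs with only a handful of reads come and go by chance during PCR, sequencing and rarefying. They will make no visible difference at phylum level, so go ahead with the chart.

Use just one library for that sample, or pool the two, so the month isn't counted twice. Plotting percentages and grouping phyla below about 1 to 2% as "Other" will keep the bars readable.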